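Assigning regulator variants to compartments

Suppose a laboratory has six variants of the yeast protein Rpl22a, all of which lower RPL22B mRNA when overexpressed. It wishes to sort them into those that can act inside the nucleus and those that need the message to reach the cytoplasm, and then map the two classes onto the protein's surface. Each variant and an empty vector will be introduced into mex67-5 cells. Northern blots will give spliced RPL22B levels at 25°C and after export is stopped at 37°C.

The map depends on having transcript left to repress. Export arrest itself depletes spliced RPL22B, so active variants can resemble the empty vector and be wrongly classed as cytoplasmic. Because laboratories differ in what they find, begin by measuring the empty-vector strain before and after the shift. If a severalfold decrease would still be measurable, keep that strain.

If the signal approaches the detection limit, use mex67-5 rrp6Δ, with both single mutants alongside. Removing the nuclear nuclease Rrp6 raises RPL22B and makes repression visible again. Confirm that the control signal rises and that normal RPL22A lowers it. Should either test fail, try a shorter shift or another assay.

Sample the control at 15, 30, 60 and 120 minutes, and choose a time when old cytoplasmic message has largely cleared but spliced RNA remains ample. Score each variant as 1 − S(variant)/S(empty vector), where S is spliced RNA normalised to SCR1, matched for strain, temperature and time.

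Verify nuclear retention by in situ hybridisation, then map the variants that still repress as able to act in the nucleus.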